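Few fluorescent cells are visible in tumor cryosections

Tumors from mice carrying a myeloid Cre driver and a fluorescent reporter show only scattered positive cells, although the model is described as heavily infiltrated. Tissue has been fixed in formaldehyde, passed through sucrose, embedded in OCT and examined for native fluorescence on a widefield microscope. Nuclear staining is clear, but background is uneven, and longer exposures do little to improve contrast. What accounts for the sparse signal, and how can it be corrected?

Most likely, native fluorescence has been weakened by processing and is masked by tumor autofluorescence, which longer exposures amplify equally.

Stain with anti-GFP (for GFP or YFP) or anti-RFP (for tdTomato), starting at 1:500 overnight at 4°C, and use a far-red secondary, where background is lower. For new tissue, fix thin pieces in fresh 4% formaldehyde for 4 to 6 hours at 4°C, protected from light.

Co-stain for CD68 or CD11b, including reporter spleen and a Cre-negative tumor as controls. If antibody staining reveals many more reporter cells, detection was the problem. Abundant myeloid cells without reporter suggest poor recombination, so check genotypes and run fresh cells by flow cytometry. If myeloid cells are also scarce, examine margins and deeper sections, since infiltration may be patchy or lower than described.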